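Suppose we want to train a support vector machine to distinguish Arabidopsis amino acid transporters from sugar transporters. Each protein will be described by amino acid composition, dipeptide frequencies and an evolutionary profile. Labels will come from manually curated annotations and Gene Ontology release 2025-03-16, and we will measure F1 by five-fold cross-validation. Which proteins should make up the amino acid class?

Begin with how a label arises. A curator assigns protein p a set of direct terms, A(p). Let D(t) contain term t and its is_a descendants. The usual rule calls p an amino acid transporter whenever A(p) overlaps D(GO:0015171).

That inference needs both a sound annotation and sound links above it. Evidence filtering addresses only the annotation. In this release, a faulty link puts GO:0004970, the glutamate-gated ion channels, inside D(GO:0015171). AtGLR3.3 therefore qualifies, although glutamate merely opens it and inorganic ions flow through.

Since the error lies in the term set, we correct that set:

Allowed terms = D(GO:0015171) minus D(GO:0004970).

Read the definition of every contributing term, and also subtract any branch in which no amino acid crosses the membrane. Then admit p only if A(p) overlaps the allowed terms. A(p) must hold direct annotations, because a propagated record may already list GO:0015171 itself. It follows that proteins entering solely through the subtracted branch must leave, while those with independent, valid support stay.

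Next, tabulate the members by family and domain and investigate surprises, remembering that a rare domain can belong to a true carrier.

The features offer a second view, which also catches this channel. Standardize each of the three sets, keep principal components covering at least 95% of variance, and fit an Isolation Forest. Flag outliers in at least half the sets, meaning two here. Removing every flagged protein has mixed effects on accuracy, so read their annotations and limit purely statistical deletions to training folds.

The known error is one plant protein, and its extent in other organisms, branches or later releases is unsettled. On changing datasets, compare pruned and unpruned classes built from identical direct annotations, confirming that known carriers remain. Prune if channels appear in either, and review the admitting term and annotations of any that survive.

Expect little change in F1. Train on the pruned class because its labels are more correct.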